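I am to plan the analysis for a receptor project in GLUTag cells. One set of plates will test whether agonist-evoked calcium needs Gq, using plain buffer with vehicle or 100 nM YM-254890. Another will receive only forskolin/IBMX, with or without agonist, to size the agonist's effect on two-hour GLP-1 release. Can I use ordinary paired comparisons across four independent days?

Part of this assigns a pathway from a blocker's effect, which goes wrong if the blocker also alters something else behind the signal. Bafilomycin does that when, besides stopping lysosomal digestion, it probably holds proteins back in the Golgi. And I recognise these reagents: YM depresses forskolin/IBMX-evoked secretion in GLUTag cells, confusing tests of Gq dependence.

For that to happen, they have to meet in a well. My secretion plates contain no YM, and my calcium plates contain no forskolin/IBMX. Nor am I being asked whether the secretion effect runs through Gq.

The usual analysis will do. I'll average technical replicates and pair by day, comparing YM with vehicle for calcium, and agonist with stimulus alone for secretion.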